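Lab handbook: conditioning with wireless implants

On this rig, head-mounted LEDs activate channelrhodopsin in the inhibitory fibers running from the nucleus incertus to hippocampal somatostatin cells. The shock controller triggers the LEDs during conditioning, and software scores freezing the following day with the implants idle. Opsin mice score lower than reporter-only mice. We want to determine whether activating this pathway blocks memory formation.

1. Plan to reactivate the pathway about 24 hours after training. It inhibits somatostatin cells, and that state can become necessary for retrieval, so idle implants may conceal a memory.
2. Test each mouse without shocks in both the original arena and an unfamiliar one, balancing the order. This pathway can evoke freezing in new surroundings, but findings differ among labs and manipulations, so check both on this rig.
3. Program two minutes off, three on at conditioning settings, and two off. These periods establish a baseline, reach the same cells, and show reversal.
4. Run the LED-off recall test afterward, because you still need to measure what natural cues retrieve.
5. Compare the increase from baseline in percent freezing with that of reporter-only mice and opsin mice shocked without light. These groups control for illumination and direct behavioral effects.
6. Read a reversible, pairing-dependent increase in either arena as stored fear. Suggest impaired formation or consolidation only if recall is always poor, the manipulation is verified, and controls learned, since technical failure also yields no increase.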